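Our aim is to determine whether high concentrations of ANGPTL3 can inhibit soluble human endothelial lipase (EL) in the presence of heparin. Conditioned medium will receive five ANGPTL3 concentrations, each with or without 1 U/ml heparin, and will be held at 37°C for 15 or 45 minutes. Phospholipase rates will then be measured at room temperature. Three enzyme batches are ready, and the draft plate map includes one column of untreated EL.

**Primary analysis.** We will add heparin-only EL wells at both incubation times. Within each batch, inhibition will equal 1 − (rate with ANGPTL3 / rate without ANGPTL3), using blank-subtracted rates matched for heparin and time.

**Rationale.** Heparin can block ANGPTL3 yet make EL decay about 1.7 times faster. Against untreated EL, completely protected enzyme could appear roughly half inhibited by 45 minutes, even after normalization to time zero. Because this estimate rests on little evidence, we will report heparin's own effect separately by comparing heparin-only and untreated wells.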